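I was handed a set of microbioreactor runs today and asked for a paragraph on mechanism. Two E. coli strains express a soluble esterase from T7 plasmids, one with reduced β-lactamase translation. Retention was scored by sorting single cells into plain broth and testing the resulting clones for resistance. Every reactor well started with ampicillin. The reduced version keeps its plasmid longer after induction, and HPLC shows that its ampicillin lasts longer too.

Every well contained ampicillin, so nothing here separates longer selection from a cheaper marker. The same edit produces both. I am tempted to ignore the cost of β-lactamase beside all that esterase, but I have no grounds to do so.

I need both strains run with and without drug, each induced and uninduced. I will sort at induction, every few hours, and the next morning, since an endpoint alone could find both populations overrun. Retention will be resistant clones divided by all clones recovered, scored at a dose that kills the host and spares weak-marker carriers.

Then I will take reduced minus original in each medium. If the gap is about as wide without ampicillin, selection is not the explanation. If it narrows or closes, selection has a role. I will also check when the measured HPLC concentrations fall below the host's minimum inhibitory concentration, because most production may come after that.

For now, my paragraph will give drug stability as a separate finding and lower burden as the leading, unproven hypothesis.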